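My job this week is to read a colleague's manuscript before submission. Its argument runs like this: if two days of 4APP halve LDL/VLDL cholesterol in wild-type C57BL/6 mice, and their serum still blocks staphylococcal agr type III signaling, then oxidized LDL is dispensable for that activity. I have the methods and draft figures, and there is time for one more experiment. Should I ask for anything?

A quick approval would let the paper dismiss oxidized LDL without showing that it ever went down. With this treatment and strain, cholesterol halves while the isolated LDL has almost twice the oxidation per unit of protein. Multiplying those, I infer a roughly steady total, which would fit perfectly well with serum that still works.

What I need is oxidized LDL per volume of plasma, drug against vehicle. I'll request antioxidant-protected samples, with apoB capture and E06 detection of oxidized phospholipids. Volumes and dilutions must match and sit in the linear range. Saturating the capture, or dividing by apoB afterward, would tell me only about the average particle.

I'll suggest trying that readout first as the depletion criterion, plotted beside cholesterol as a percentage of vehicle. If it falls clearly less, the cholesterol figure oversells the intervention.

That figure can stay as evidence that the drug acted. My comments will ask for the plasma assay and for the word "dispensable" to come out of this draft.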